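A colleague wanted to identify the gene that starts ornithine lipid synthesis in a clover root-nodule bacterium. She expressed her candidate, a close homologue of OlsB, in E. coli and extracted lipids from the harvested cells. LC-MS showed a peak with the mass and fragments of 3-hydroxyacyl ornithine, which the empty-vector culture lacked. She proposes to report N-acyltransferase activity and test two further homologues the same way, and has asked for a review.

Her approach is sound. Screening in living cells can miss GH3-like adenylating enzymes, which need free fatty acid. Those candidates belong first in crude lysate with ATP, Mg²⁺, the amino acid and detergent-dispersed fatty acids, both plain and hydroxylated.

Her protein, however, belongs to the OlsB family and takes its chain from acyl-ACP, which growing E. coli makes continually. Supplying free acid in lysate would address a need this enzyme does not have. She should report the activity and screen the other two in cells, keeping the empty-vector comparison.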